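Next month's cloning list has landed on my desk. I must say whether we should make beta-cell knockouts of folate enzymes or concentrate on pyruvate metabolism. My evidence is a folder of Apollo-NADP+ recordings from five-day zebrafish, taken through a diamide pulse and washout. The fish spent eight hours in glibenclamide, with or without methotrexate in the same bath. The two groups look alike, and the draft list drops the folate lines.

I can't drop those lines on this evidence. Eight hours of methotrexate can hide a folate contribution, possibly by inhibiting NAD kinase and preventing the extra NADP+ that stress would create. With no surplus to leave oxidised, recovery looks normal. Reanalysis cannot supply the missing treatment.

Before choosing, I'll repeat the full eight hours in 20 µM glibenclamide and withhold the 50 µM methotrexate until hour seven. Alongside go vehicle, continuous methotrexate, unstressed fish and a final-hour 200 µM UK5099 control for slowing, at 10 to 15 fish each.

After five minutes of baseline, five of 10 mM diamide and ten of washout, I'll subtract anisotropy at minute 5 from that at minute 20. I'll separately time each fish to half of its own recovery.

If late methotrexate lowers the endpoint relative to vehicle only under stress, the folate lines stay, even with unchanged half-times. Slowing by UK5099 would justify the pyruvate lines too. This remains drug evidence, and the kinase idea needs direct NADP pool measurements.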